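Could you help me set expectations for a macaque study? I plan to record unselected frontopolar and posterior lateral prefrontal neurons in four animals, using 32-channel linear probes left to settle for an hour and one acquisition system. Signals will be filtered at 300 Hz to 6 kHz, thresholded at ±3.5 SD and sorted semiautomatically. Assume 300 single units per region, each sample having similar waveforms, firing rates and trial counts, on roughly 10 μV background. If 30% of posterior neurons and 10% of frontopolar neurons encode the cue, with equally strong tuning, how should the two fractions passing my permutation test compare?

The fraction passing a permutation test depends on how many neurons truly encode the cue, your power to detect each one, and the false-positive rate among the rest. Power in turn depends on tuning strength, spike count variability and the number of trials.

It is worth asking whether recording quality could separate the regions, because missed spikes, noise crossings and merged units all dilute tuning. To create a gap this large, frontopolar isolation would have to be substantially worse. Here both samples have similar waveforms on the same roughly 10 μV background, so the threshold sits near ±35 μV in both and signal-to-noise is comparable. They also share the probe type, settling time, acquisition system and sorting procedure. Any dilution should affect both about equally, and with firing rates, trial counts and tuning strength matched as well, power should be essentially the same.

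Suppose you run one test per neuron at p < 0.05. With perfect detection, the posterior fraction would be 30% plus 5% of the remaining 70%, or 33.5%, and the frontopolar fraction would be 10% plus 5% of the remaining 90%, or 14.5%. At an illustrative 80% power, those become 27.5% and 12.5%, or about 83 and 38 of your 300 units. False positives add proportionally more to the smaller fraction, so the observed ratio will be somewhat below the true threefold one.

Treating units as independent, the standard error on each fraction is roughly 2 to 3 percentage points, and a gap of 15 to 19 points is more than four times the standard error of the difference. It should be readily detectable, and you can report it for each animal as well as pooled.

Expect the posterior fraction to be clearly higher, at roughly 28 to 34% against 12 to 15% given good power. That is a little over twofold, and it would reflect a real difference in how common cue coding is.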